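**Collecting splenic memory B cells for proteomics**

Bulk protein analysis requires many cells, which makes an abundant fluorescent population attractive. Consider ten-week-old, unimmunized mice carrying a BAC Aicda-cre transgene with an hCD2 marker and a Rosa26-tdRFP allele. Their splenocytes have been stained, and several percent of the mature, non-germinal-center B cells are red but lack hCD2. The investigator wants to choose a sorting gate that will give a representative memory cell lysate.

First divide the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells in each mouse. Assuming steady labeling and equal survival, this estimates the share marked during development. A value near one suggests that most red cells are naive, and excluding CD93⁺ cells cannot remove them once they have matured. Within the red gate, therefore, require class switching, or sort IgM⁺ cells bearing CD73, CD80 or PD-L2 separately after excluding marginal zone cells. Accept losing some memory, and pool spleens for yield. Published experience is mixed, so repeat the measurement for every driver, reporter and age.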